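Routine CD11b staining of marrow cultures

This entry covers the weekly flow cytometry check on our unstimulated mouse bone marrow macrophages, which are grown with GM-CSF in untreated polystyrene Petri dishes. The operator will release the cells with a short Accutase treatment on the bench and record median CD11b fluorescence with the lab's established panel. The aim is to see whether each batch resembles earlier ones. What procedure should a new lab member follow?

A CD11b reading comes from antibody binding to cells that have already been detached, so it can carry the effects of detachment. This becomes a problem with GM-CSF macrophages on tissue-culture-treated dishes, where firm attachment encourages a warmer, longer Accutase digestion that shifts intensity somewhat. Those cultures call for 10 minutes at room temperature, gentle scraping and an EDTA comparison.

Our cultures are on untreated dishes. On this surface, 5 minutes of room-temperature Accutase leaves CD11b undisturbed, so the ordinary short harvest is correct.

1. Take the dishes from the usual untreated stock. The surface affects subset frequencies and resting gene expression, so batches are comparable only when it stays the same.

2. Bring the Accutase to room temperature. This keeps the digestion consistent from week to week.

3. Remove the medium and rinse with PBS. Rinsing clears residual serum and debris before the enzyme goes on.

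4. Cover the cells with Accutase and leave them on the bench for 5 minutes. These are the conditions under which CD11b is preserved on this plastic, and there is no reason to extend them.

5. Pipette gently across the dish, transfer the suspension into cold staining buffer, and spin it down. Washing promptly removes the enzyme and gives every batch the same exposure.

6. Count the cells and aliquot equal numbers. This keeps the amount of antibody per cell constant.

7. Block Fc receptors, stain with the established panel and viability dye, and wash. Blocking limits nonspecific binding, and the dye identifies dead cells that would distort the median.

8. Acquire with the saved settings after the instrument's daily quality check, and gate live single cells. Consistent acquisition prevents instrument drift from looking like a batch difference.

9. Enter the CD11b median in the batch log and compare it with the usual range, as this is the basis for accepting the culture.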